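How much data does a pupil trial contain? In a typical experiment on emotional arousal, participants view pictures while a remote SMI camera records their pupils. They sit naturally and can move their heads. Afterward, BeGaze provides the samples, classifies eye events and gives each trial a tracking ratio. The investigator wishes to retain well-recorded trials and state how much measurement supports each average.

It is tempting to read the tracking ratio as the fraction of time for which a pupil was measured. However, samples labeled as blinks do not lower it, and SMI's blink detection appears to have no upper time limit. An extended dropout may thus cost a trial nothing. One rated 98% can be missing upward of a third of one eye's signal.

Coverage must instead be established in the eye being analyzed. Using unsmoothed, uninterpolated data, count the samples that have a positive diameter and lie outside labeled blinks. Measured time is this count divided by the sampling rate, and coverage is measured time divided by full trial duration.

Then examine the longest blink in each trial. Since genuine blinks last a few hundred milliseconds, rejecting trials with one exceeding 5,000 ms is a lenient starting point. Consider coverage alongside it, because brief gaps accumulate, and screen baselines separately and more strictly.

The typical size of the discrepancy is not established, and clean recordings may differ only by normal blinking. Plotting coverage against the ratio shows how far a particular dataset is affected.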